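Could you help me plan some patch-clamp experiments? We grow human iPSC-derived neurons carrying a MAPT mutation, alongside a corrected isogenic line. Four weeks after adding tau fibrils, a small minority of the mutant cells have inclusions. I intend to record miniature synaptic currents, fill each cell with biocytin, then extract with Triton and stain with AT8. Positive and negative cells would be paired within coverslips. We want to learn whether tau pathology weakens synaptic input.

Settle the staining before you patch. Triton can erase widespread seed-induced AT8 signal in P301S transgenic neurons, so your pairs might contain two affected cells. Support for this is narrow and other labs' findings are mixed, so test it in your line.

1. Fix seeded and unseeded mutant cultures in detergent-free 4% paraformaldehyde, then permeabilise and stain for AT8 and a neuronal marker. Use matched exposures that capture faint neurites.
2. If the cultures separate, process recorded coverslips likewise and extract only sisters. Start thresholds for soma intensity, neurite intensity and puncta density at the unseeded 95th to 99th percentiles. Blindly score dense inclusions, early diffuse or punctate pathology, and apparently unaffected cells. Also plot currents against AT8 burden.
3. If they do not separate, score only inclusion status, using MC1, pFTAA or extraction.
4. Above all, record both lines with and without seeds. Negative neighbours should behave like unseeded mutant neurons before you trust them as controls.

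Check that conclusions survive different thresholds. If negative cells are scarce, reduce the seed dose or incubation time.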